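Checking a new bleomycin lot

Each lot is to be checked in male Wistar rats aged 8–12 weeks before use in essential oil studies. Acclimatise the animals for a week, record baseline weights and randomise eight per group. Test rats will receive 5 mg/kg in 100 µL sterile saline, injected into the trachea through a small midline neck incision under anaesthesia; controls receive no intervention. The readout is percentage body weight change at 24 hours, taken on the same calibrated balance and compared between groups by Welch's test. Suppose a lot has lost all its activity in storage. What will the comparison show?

With an inactive lot, the test rats still undergo anaesthesia, a neck incision and fluid instillation, while the controls undergo nothing. These procedures are unlikely to leave lasting scarring or a growth deficit weeks later, but the 24-hour weighing falls when their effect is near its greatest. Operated rats eat and drink less and typically lose roughly 2–5% of their weight overnight, whereas untouched rats hold steady or gain up to about 1%. With a standard deviation of perhaps 1–2 percentage points, eight per group will usually detect that gap.

Controls should therefore receive the same anaesthesia, incision and 100 µL saline. Follow weights for about seven days, by which time sham animals should have recovered, and confirm injury by lavage or histology, ideally alongside a known active lot.

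As written, the comparison will probably show significantly greater weight loss in the test group, and the dead lot will wrongly pass.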